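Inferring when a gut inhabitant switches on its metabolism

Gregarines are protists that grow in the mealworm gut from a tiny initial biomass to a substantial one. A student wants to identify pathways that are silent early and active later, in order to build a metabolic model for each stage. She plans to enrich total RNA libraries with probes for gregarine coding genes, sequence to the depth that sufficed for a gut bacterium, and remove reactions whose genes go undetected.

The early samples combine a eukaryotic target, low abundance, and unselected RNA, which makes their zeros unreliable. Capture may leave abundant multimapping rRNA, so that only 20-30% of gregarine-mapped reads count, even where a bacterium gives about 90%. The loss is greatest when the target is scarce. Weak transcripts then drop out early and appear later, and the model acquires a false metabolic switch.

Select poly(A) RNA before capture, which should make about half the mapped reads countable, and reserve total RNA for bacteria and untailed transcripts. Confirm that every modelled gene has baits. Set depth to desired coding counts / (target-mapped fraction × coding fraction), with extra for duplicates. For early samples, use a coding fraction of 0.45 with selection or 0.2 without it.

Support for these values is slim and varies by laboratory, so measure them in the earliest sample, using a combined reference and retaining multimappers. Before deleting any reaction, subsample each stage's reads. If gene detection is still climbing, missing genes should be treated as unresolved.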